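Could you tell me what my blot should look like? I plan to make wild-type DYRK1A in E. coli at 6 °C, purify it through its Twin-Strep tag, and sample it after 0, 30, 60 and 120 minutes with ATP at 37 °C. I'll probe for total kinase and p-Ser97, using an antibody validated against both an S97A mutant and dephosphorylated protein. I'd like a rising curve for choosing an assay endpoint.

Antibody specificity is the customary concern, and your two validation controls cover it.

Think instead about how you are obtaining unreacted protein: by restraining its maturation as a whole. When one modification has to precede another, that restraint can catch both, and supplying the ingredients for the second need not make up for the first.

In DYRK1A, an activation-loop tyrosine apparently must be phosphorylated before Ser97, and cold expression may prevent that from happening in time. Whatever the reason, expect p-Ser97 to stay low in all four lanes. The total-kinase band can shift with ATP, which might persuade you that the reaction worked and the antibody failed.

To get a rise, build in a stand-in for the earlier phosphate. Make Y319E or Y319D, avoiding the same changes at Tyr321, which make the protein aggregate. Express it at 6 °C for 24 hours and keep it cold during purification. Then run your time course with 100 µM ATP, including a no-ATP tube, and choose the endpoint from the mutant's curve.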